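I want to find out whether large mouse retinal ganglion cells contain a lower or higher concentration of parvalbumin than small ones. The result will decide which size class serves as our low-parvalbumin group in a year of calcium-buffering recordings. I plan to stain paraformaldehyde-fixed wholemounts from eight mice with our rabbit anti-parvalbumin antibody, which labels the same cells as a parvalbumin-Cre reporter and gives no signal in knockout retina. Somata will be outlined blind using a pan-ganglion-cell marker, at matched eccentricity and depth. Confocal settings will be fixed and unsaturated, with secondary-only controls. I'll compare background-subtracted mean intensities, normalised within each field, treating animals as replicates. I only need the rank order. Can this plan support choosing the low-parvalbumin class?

If one class really has less parvalbumin, it should look dimmer across your mice. So what else could make it consistently dimmer? The knockout and reporter deal with specificity, and matching depth and eccentricity within fields covers the main penetration and illumination differences. Mean intensity doesn't reward size as summed intensity would, and a well-resolved confocal section is thinner than even a small soma.

That gets us to bound antibody per volume. But does each parvalbumin molecule stain equally well in both classes? Parvalbumin changes conformation when it binds calcium, and some antibodies against it prefer the calcium-bound form. We don't know whether yours does, and it would pass both of your specificity checks either way.

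That would be harmless if the classes were fixed in the same state. Yet large and small cells differ in surface-to-volume ratio and can differ in firing and calcium handling, while dissection cuts their axons and fixation can itself let calcium in. Crosslinking could then preserve different conformations in each. The dimmer class might have as much parvalbumin, or more, with less of it in the preferred form. That bias could recur in all eight mice and survive normalisation, so even the rank is at risk. Adding calcium to the staining buffer wouldn't settle it, because the fixed protein may no longer be free to change shape.

What would separate these possibilities is a measurement that ignores conformation, and with a year of recordings at stake, that is worth having. I wouldn't choose the class from this staining alone. I'd first measure parvalbumin in pools of large and small ganglion cell somata by targeted mass spectrometry, normalised to the collected cell volume, and assign the low group once that confirms the order.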